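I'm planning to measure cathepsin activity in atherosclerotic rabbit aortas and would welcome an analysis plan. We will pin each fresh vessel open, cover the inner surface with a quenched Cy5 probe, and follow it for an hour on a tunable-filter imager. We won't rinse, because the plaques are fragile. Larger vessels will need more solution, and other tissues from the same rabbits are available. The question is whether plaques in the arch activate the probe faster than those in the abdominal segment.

Save a piece of skin from each rabbit, because you need to see what unactivated probe looks like on tissue. Quenched probe is never fully dark, and its spectrum can be displaced from that of the activated form. With a single dye reference, solution lying between raised plaques would read as enzyme activity. Subtracting the opening frame would still overstate activation where liquid gathers and understate it where liquid runs off.

1. Lock the acquisition settings. A scan from 630 to 850 nm at 10 nm intervals is a reasonable choice.
2. Image aorta and skin before adding anything, and save their autofluorescence spectra along with that of the bare pinning board.
3. Apply probe to both and image at once. The skin provides your intact reference, which you should compare with probe in a tube. Plaque may react too quickly to serve.
4. Take the activated reference from a strongly responding plaque at its maximum. Look near 30 minutes, but let your time course decide.
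5. Subtract each tissue's own autofluorescence from its probe reference.
6. Model every cube as a nonnegative weighted sum of four fixed spectra: activated probe, intact probe, tissue and board.
7. Add up only the activated weights in each treated region and deduct the pre-probe value. Divide by area and applied volume, then compare the early slopes for arch and abdominal plaques within each rabbit.

Before interpreting those slopes, overlay the peak-normalized probe spectra and make sure that their difference exceeds the spread among replicates. The skin's signal should remain in the intact channel as plaque gains activated signal. An inhibitor-treated segment should gain much less, which guards against shifts caused by solvent or concentration.

This approach rests on tumor imaging with a single probe and instrument, and its benefit in arteries is unknown. Process your first vessel both with and without the intact reference to see how much it matters. If the references look alike or their weights jump back and forth, use one dye spectrum, subtract the baseline, and keep the inhibitor control.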